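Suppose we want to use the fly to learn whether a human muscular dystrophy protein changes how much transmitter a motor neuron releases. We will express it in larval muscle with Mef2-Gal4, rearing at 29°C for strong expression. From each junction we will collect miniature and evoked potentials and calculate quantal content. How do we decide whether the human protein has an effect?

Many of you would compare with wild type. But muscle driver larvae can differ from wild type before you add any protein. With MHC-Gal4, minis are smaller, evoked responses are nearly normal, and quantal content is about a third higher after rearing at 25°C and half higher at 30°C. You would credit all that to your protein. This isn't established for Mef2-Gal4, so measure it.

Rear wild type, driver heterozygotes, transgene-only larvae and expressing larvae together. Check each single-component control against wild type. Then test the expressing larvae against the driver.

Quantal content is mean evoked amplitude over mean mini amplitude, so look at both. If minis fall below the driver's and the evoked response holds, the neuron has compensated. If both fall together, it hasn't, even when quantal content looks wild type. So never demand that quantal content differ from both controls.

Should compensation fail, repeat at 25°C and verify expression, because warm rearing undermines compensation for a dominant-negative glutamate receptor. Report as the protein's effect only what differs from the driver.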